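Dear colleague,

Seeing no aggregates from lysine-free GFP stalled on yeast ribosomes, you might decide that stalled chains don't aggregate. Yet removing lysines, intended just to block their usual disposal, also leaves GFP scarce, possibly because it misfolds. A carrier that tolerates the edit makes a better reporter.

Modellers meet something similar when they scramble a trained network's connection strengths to test whether learned wiring matters. Scrambling also mismatches inhibition to each neuron's input, probably unsettling activity, and the collapse flatters the wiring. Each intervention reaches beyond its target, because the altered parts support something else.

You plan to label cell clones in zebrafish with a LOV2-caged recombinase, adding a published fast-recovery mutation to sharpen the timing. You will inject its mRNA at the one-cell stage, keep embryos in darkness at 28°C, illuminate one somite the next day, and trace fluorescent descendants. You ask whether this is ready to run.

Your mutation is also an edit trusted to do one thing. Recovery speed is your target, as disposal and wiring were theirs. The counterpart of GFP's abundance, or the network's stability, is the cage's grip in darkness, which may rely on the same residues. If it slips, early cells will be labelled permanently, and you'll assign their descendants to a somite that never produced them.

Please run a pilot first. In yeast LOV2–Cre, recovery mutations often raise dark activity, and some abolish the light response. Experience elsewhere is mixed, so treat this as a suspicion in fish. Inject equal doses of the parent and several variants, and keep half of each group unlit until your final scoring age. Reject variants that label unlit embryos appreciably or fail to respond. Then compare survivors with the parent under short and long dark gaps. A faster switch should fall behind with long gaps and catch up with short ones. Expect that its speed advantage may be far below the isolated domain's, and keep the parent if you find none.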